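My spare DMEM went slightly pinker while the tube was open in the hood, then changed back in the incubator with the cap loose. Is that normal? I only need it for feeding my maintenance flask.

Yes, that's normal, and it's fine for feeding your flask. DMEM loses CO2 in room air, so its pH rises and the phenol red turns pinker. In the incubator, CO2 dissolves back in and the colour returns. Just keep the cap tight whenever the tube is outside the incubator and you aren't pipetting.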